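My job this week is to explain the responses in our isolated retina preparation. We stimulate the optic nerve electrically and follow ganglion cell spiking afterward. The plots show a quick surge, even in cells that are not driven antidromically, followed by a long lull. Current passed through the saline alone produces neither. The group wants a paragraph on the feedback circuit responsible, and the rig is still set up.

Nothing here establishes that the surge comes from a circuit. Both observations leave room for nerve stimulation changing the cells' own excitability.

I will record the same cells before and during gap-junction blockade with 100 µM meclofenamic acid, comparing surge and lull separately with baseline. Losing the lull would show that the drug acted and support feedback for that phase. If the surge remains, I will not assign it to coupling, and will offer intrinsic excitability as an unproven possibility. Until then, my paragraph leaves its mechanism open.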